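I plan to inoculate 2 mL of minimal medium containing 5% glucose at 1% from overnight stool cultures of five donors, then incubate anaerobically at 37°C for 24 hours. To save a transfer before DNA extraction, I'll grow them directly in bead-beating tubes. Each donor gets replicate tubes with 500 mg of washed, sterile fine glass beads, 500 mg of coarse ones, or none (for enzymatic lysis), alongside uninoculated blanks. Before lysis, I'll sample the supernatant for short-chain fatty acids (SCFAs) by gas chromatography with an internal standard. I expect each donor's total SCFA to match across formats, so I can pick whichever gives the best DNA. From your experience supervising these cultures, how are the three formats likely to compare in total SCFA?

I have no supervising experience or measurements to draw on, so I need to work out whether the beads are really bystanders during growth.

At 2.5 g/mL, 500 mg of glass occupies 0.2 mL. It doesn't dilute the medium, and sterile beads add no carbon. Small, mostly ionised acids should barely adsorb to glass. The blanks cover background contamination and the internal standard covers injection variation, so I see little analytical reason for a difference.

The biology is less reassuring. Glucose at 5% is about 280 mM, far more than an ordinary minimal medium could buffer if it were all fermented. I expect acidification to halt these cultures with sugar left over. Total SCFA is therefore not fixed by the substrate supplied, and depends on which organisms thrive and how long they keep fermenting.

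Could the beads alter that? Assuming diameters of 0.1 and 1 mm, the fine beads offer about 120 cm² and the coarse ones 12 cm², against roughly 10 cm² of wetted tube. That is a substantial change of habitat. Attachment and sheltered pores can favour different organisms and acid-tolerant biofilms, shifting carbon between SCFAs and lactate, which a usual SCFA total omits. Glass can also release alkali, though after washing I expect that to be a smaller effect. Uninoculated blanks cannot reveal either influence on fermentation, and sampling before lysis doesn't help, because the beads have already been present for 24 hours.

So I can't assume the totals will match. My best guess is that fine beads give the most SCFA, with coarse beads closer to none, though labs have reported mixed results on whether inert particles raise SCFA. The direction is uncertain and could vary by donor, since a settled bed also traps acid around its cells. Either way, choosing a format for its DNA could mean choosing a different culture.

I would grow every culture in the same bead-free, beating-compatible tubes, sample the supernatant at 24 hours, and only then add beads or enzymes. That still saves the transfer and lets DNA quality decide the lysis method.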